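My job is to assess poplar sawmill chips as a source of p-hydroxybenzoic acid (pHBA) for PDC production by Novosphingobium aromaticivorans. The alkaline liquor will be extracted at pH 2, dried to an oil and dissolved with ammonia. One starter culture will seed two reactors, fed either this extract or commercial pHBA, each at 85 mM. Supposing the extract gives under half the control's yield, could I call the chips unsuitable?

Unequal inocula would be the usual objection, but both reactors share a starter.

What bothers me is that the feeds are matched on substrate and brought to neutrality with however much base each needs. A crude acid fraction needs base for everything acidic in it, so two solutions with the same substrate content and pH can differ greatly in salt.

My control will carry 85 mM ammonium. The oil can require about four times that, probably because of co-extracted acids, and conversion begins to decline once the culture passes roughly 100 mM. Those acids might also be inhibitory themselves. Either way, a low yield could come from our workup, and I would be rejecting usable wood.

For a fair test, I'll extract the liquor twice with equal volumes of ethyl acetate at pH 5.5, where stronger acids presumably stay behind, and verify pHBA recovery. I'll wash the pHBA back into plain water, concentrate to about 75 mM and only then add ammonium hydroxide. Both feeds will be set to 45 mM and dosed to keep reactor pHBA under 20 mM. Before judging the chips, I'll require the extract's measured ammonium-to-pHBA ratio to be near the control's value of 1.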